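Can a bigger cut repair the damage left by a smaller one?

In yeast binding tests, the protein beta-spectrin barely binds one of its partners when its first domain is removed. Cutting away the next helix too makes binding strong, probably because that helix covers the binding site.

RNA can behave similarly. A moderately shortened molecule may misfold while a still shorter one folds correctly, probably because the intermediate retains loose strands that pair in the wrong places. In each case the outcome seems to depend on what is left, as well as on what is lost.

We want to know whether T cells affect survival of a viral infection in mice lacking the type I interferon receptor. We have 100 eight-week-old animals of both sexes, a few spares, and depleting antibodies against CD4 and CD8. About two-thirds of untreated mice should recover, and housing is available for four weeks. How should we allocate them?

Here too, the thing to be removed has interacting parts. A mouse with one subset corresponds to the intermediate fragment, and a mouse with neither to the shortest. A lopsided response may be worse than none, and doubly depleted mice can indeed survive better than either singly depleted group. Testing only the combination could thus hide two real effects.

The molecular examples call for cutting further, whereas here the smaller removals are the ones we might be tempted to skip. Nor do they explain the reversal, which is absent from several other mouse models and must be checked in ours.

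Include single depletions from the outset, assigning 25 mice each to isotype control, anti-CD4, anti-CD8 and both. This should detect a fall to 20% survival, although a fall to 40% needs 70–80 per group. Confirm organ depletion in the spares, and compare combined with single depletions as well as with controls. Before dismissing T cells, examine daily weights and tissue virus at three weeks.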